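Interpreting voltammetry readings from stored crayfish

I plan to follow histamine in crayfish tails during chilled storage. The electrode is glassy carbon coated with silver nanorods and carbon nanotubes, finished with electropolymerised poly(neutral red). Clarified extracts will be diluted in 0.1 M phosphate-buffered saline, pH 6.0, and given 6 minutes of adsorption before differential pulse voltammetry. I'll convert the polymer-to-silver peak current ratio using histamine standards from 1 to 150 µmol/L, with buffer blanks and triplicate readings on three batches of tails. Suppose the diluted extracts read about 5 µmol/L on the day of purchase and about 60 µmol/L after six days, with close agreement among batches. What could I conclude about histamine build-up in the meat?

The obvious reading is that histamine rose about twelvefold in six days. Both values lie within the calibration range, and agreement among batches shows that the change is reproducible.

However, the electrode measures how a sample alters the polymer and silver currents, and nothing described establishes that only histamine does so. Six days of storage also generate ammonia, peptides and other amines, including putrescine and cadaverine. These can exceed histamine in crustaceans, which have much less free histidine than fish such as tuna. They could adsorb or bind silver and shift the ratio. This background grows with storage, so it does not cancel between days, and all three batches would share it. Buffer blanks cannot reveal it.

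Test the likely interfering amines at realistic concentrations, and measure histamine in fresh and stored extracts by HPLC or LC–MS. Spike recovery alone would miss an added signal from another compound. For now, you can conclude that the sensor response rises reproducibly during storage, but you cannot say how much of that rise is histamine.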